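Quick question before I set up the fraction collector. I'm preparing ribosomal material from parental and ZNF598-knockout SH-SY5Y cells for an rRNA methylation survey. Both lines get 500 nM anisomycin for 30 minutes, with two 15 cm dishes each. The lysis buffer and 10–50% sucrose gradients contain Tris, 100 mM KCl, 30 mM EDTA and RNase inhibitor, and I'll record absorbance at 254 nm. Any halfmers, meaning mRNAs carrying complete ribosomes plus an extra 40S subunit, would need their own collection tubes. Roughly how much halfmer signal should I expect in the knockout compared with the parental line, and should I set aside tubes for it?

We would normally look for halfmers as shoulders on the heavy side of the 80S and polysome peaks. Seeing them depends on complete ribosomes staying on the message while an extra 40S waits to be joined, and ordinary polysome buffers preserve that arrangement with several millimolar magnesium. Our lysis buffer and gradients have no added magnesium and contain 30 mM EDTA, far more than enough to chelate what the cells bring with them. Under those conditions, 80S ribosomes split into subunits and polysomes come apart.

Could the anisomycin hold them together? At 500 nM it should stall some ribosomes and let others run into them, and losing ZNF598 could change how long those collisions persist. But anisomycin binds the peptidyl transferase centre of the large subunit and cannot replace the magnesium that supports subunit association. Nor should we expect collided ribosomes to survive chelation, and we have no crosslinking step to fix them. Whatever difference the two lines have in culture, the structures that would show it will be dismantled during lysis.

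Two dishes per line should give us readable subunit peaks, so the amount of material is not the limitation. We should expect those peaks to sediment more slowly than intact 40S and 60S, because EDTA loosens the particles and strips some components. A small shoulder further down would more plausibly be aggregate or another ribonucleoprotein than a halfmer. None of this harms the methylation survey, since the modifications are covalent and the separated subunits give us convenient sources of 18S and 28S rRNA.

We should expect essentially no halfmer signal in either line, and so no knockout-to-parental difference to measure. I am very confident of that with 30 mM EDTA throughout. Set aside no halfmer tubes, and collect the small and large subunit peaks as they appear on the 254 nm trace.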